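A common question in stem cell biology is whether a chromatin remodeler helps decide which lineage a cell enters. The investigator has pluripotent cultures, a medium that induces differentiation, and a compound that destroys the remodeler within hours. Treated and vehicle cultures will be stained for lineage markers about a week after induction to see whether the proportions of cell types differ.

Deplete the protein before giving the differentiation cue. Even a fast degrader can miss the decision when added at induction, possibly because residual protein acts early or chromatin changes lag its loss. Start 24 hours ahead, confirm depletion and retained pluripotency markers at induction, and keep dosing. Then locate the sensitive window with two series. In one, delay the start by successive days and treat to the end. In the other, keep the early start and wash out on successive days, checking protein recovery. Evidence for this lead time is narrow, so remap it in each system.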